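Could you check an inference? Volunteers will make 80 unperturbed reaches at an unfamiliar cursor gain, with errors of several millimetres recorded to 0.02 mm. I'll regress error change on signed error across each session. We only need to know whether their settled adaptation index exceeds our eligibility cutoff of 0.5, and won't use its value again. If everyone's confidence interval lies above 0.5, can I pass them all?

Most people would worry about recording noise inflating the index, but your measurement is far finer than the errors.

You are fitting two phases together, and merging unlike responses can shrink an effect. Neurons that fire at opposite points of a stimulation cycle, for instance, look unresponsive when their spike phases are averaged. In your sessions, the large, same-signed errors made while learning the gain will probably lower the index. Anyone wanting its actual value would need to isolate the steady-state trials.

To spoil your decision, however, that bias would have to lift someone over the cutoff, and it acts downward. People who clear 0.5 despite it qualify anyway. Run the whole-session regression as planned and, given that result, pass them all.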